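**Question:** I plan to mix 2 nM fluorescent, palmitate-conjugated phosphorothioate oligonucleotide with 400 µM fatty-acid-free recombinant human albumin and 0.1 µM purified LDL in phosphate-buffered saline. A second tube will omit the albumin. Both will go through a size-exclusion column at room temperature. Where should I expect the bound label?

**Best answer:** Many would worry about fatty acids already occupying the albumin, but yours is stripped of them.

You will also be identifying carriers by size alone, which fails when two coincide, just as an opened circular plasmid can hide in a linear plasmid's gel band. In albumin-knockout mouse plasma, this kind of conjugate stays at 60–80 kDa, possibly on histidine-rich glycoprotein. That requires another binder of albumin's size, and your tubes contain none.

Rank your two carriers by concentration divided by Kd. Albumin, at about 220 nM, scores roughly 1,800, while LDL, at about 4 nM, scores 25. Expect bound label mainly with albumin in the first tube and with LDL in the second, and assign the peaks by position as usual.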